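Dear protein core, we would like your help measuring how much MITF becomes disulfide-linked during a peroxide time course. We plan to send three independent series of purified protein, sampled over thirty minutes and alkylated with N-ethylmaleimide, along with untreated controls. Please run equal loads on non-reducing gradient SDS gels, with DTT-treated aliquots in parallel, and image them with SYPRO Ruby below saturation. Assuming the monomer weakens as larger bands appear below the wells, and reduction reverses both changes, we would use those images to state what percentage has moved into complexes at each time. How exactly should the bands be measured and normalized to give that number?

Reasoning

The percentage could come from either the appearance of larger bands or the disappearance of monomer. SYPRO Ruby signal is approximately proportional to protein mass, so a dimer band needs no division by two, and direct staining avoids the transfer and epitope biases of a western blot. Purified protein also makes the identity of the bands fairly secure.

Disulfides formed during handling would inflate the result, but N-ethylmaleimide limits this and the untreated controls show the background. Fragmentation or irreversible crosslinking could also weaken the monomer, although restoration by DTT argues against either being substantial. Very large aggregates might escape measurement, but the complexes described run below the wells. Intramolecular disulfides can shift monomer mobility slightly, so any such neighboring bands belong with the monomer. These conditions support ordinary densitometry within each lane.

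On the unadjusted images, draw one region covering all monomer forms and another covering everything larger, including smears. Keep the boundaries consistent across lanes, subtract local background, and use integrated intensity rather than peak height. The percentage in complexes is 100 times the larger-species signal divided by the sum of the larger-species and monomer signals. This ratio corrects for loading by itself. Subtract the corresponding percentage in the matched DTT lane to remove contaminants and nonreducible material. Report the untreated value alongside the time course, subtracting it when stating the increase caused by peroxide in percentage points.

Calculate each series separately, then give the mean and standard deviation of the three at each time. As one check, total signal should be similar in each nonreduced lane and its DTT partner, since a shortfall would suggest uncounted complexes. With that agreement, the planned gels should give a sound estimate of the percentage of MITF mass in disulfide-linked complexes.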